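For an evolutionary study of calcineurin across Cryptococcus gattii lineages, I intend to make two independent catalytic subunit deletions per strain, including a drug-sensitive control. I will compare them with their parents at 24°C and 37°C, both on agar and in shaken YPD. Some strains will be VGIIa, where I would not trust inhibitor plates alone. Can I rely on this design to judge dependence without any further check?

Yes. Deletion reveals a need that inhibitors understate in at least one tolerant strain, most clearly with FK506. Using both settings matters too, since that strain's mutants outperform those of sensitive strains on agar at 37°C but not in liquid. Your design tests each strain directly, so it assumes nothing about the rest of its lineage. You would need an extra check only to substitute a drug for deletion.

Neither assay is established as more accurate. Go ahead, and present the qualitative plate scores and liquid curves side by side for every strain.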